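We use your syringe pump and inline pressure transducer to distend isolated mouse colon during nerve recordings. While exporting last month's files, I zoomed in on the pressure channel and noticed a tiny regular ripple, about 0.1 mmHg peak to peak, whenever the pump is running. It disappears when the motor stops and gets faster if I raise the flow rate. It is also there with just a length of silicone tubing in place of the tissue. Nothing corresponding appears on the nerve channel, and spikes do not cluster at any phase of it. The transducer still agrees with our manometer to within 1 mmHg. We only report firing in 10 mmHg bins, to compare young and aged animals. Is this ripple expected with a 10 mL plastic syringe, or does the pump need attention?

Yes, that ripple is expected, and the pump does not need attention. The motor and lead screw advance the plunger with tiny periodic variations, which is why it speeds up with flow, stops with the motor and persists without tissue.

At 0.1 mmHg, it is 1% of your bin width. Your calibration is good and the spikes do not follow it, so last month's files are fine for comparing young and aged animals without correction.

If you ever want a smoother trace, a smaller syringe, ideally gastight glass, usually helps because the plunger travels faster for the same flow. For this study, I would keep the 10 mL syringe and current settings so that both age groups receive the same stimulus.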